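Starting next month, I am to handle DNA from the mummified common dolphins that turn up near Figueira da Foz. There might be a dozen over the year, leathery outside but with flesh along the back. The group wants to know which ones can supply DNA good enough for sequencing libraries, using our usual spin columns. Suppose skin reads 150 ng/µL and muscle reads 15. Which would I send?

I couldn't choose from those numbers, because they say nothing about how long the molecules are. I'd expect skin to be richer and cleaner, and frozen muscle to be less fragmented. The weaker tube could well be the better one, and at 15 ng/µL I shouldn't hold its absorbance ratios against it. Both need to go on a gel.

On the beach, that means taking much more muscle than one extraction needs, from below and behind the dorsal fin, and getting it to −20 °C. Then I can try a bigger piece when yield is poor, or a deeper one when fragments are short. I'll drop some skin into 96% ethanol as insurance.

Other labs' experience is mixed, and skin's rougher extraction might explain part of the difference, so I want to see it in my own hands. For the first three animals I'll freeze half of each tissue, put half in ethanol, match the digestions, and add a long cetacean-specific PCR alongside the gel.

Barring better amplification from another combination, I'll send the frozen muscle extracts with the longest fragments.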